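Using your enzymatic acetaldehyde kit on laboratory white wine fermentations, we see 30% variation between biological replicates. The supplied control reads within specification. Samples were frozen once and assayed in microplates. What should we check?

My best bet is acetaldehyde loss during handling, since it boils at about 20 °C. A freshly prepared control won't reveal this. Collect into chilled, nearly full, tightly capped tubes, allowing room for freezing, and thaw closed on ice. Pipette into buffer already in the wells and seal promptly.

The ferments may also truly differ, because acetaldehyde peaks early and responds to oxygen and SO2. Match headspace and sulfite additions, and sample at equal sugar consumption. If you use small vented vials, shaking can add scatter, probably through oxygen uptake. This varies between setups, so compare shaken and static replicates, using 5 mL per 10 mL vial. Also check that absorbance has plateaued, as sulfite-bound acetaldehyde reacts slowly.

To separate these, assay three aliquots per ferment, loading one at the start, middle and end of the plate. Falling values suggest evaporation, while random scatter suggests pipetting or bubbles. If aliquots agree, assay fresh samples in capped cuvettes. Differences that persist are probably biological.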